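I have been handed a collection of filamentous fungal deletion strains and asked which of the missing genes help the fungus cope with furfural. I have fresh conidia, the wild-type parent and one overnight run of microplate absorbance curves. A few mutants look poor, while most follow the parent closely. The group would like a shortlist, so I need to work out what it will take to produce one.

My default would be to pursue the poor curves and shelve the rest. But a deletion can look normal in wells and be clearly furfural-sensitive on agar, and retesting only the hits would never recover it. Perhaps early absorbance mostly reflects germination and initial biomass. That explanation is unproven, and nobody knows how common the misses are, so I will put every strain through both formats and compare.

First, I will calibrate each format with wild type at 0, 15, 30 and 60 mM, keeping a moderate and a strong dose because a defect may show at only one. Carbon source affects tolerance, so I will hold it constant.

On agar, I need equal inocula with and without furfural, three independent replicates and wild type alongside. I will measure radii over several days, since a strong dose can stall even wild type for nearly two. After noting the delay, I will fit extension rates from the growing period and calculate:

S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate).

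A value below one means sensitivity beyond ordinary slow growth.

Meanwhile, I will read microplates every 15 minutes for about 20 hours, subtracting matched blanks and starting absorbance. Lag delay is treated minus untreated time to detectable growth. Inhibition is 1 − treated/untreated endpoint absorbance. Area under the curve would blur these, so they get separate columns.

Wild-type replicate variation will set my cutoffs. Any reproducible sensitivity in either format earns a place on the shortlist, and I will drop only strains that show none in both.

Finally, I will complement each hit in the format that exposed it, count germinated conidia at four and six hours, recheck on our intended substrate and see whether constitutive expression improves tolerance.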